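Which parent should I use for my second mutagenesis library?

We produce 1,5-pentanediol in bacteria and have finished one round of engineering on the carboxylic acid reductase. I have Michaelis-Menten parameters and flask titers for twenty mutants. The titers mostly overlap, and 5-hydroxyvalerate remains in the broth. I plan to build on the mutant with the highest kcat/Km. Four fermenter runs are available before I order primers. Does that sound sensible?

Use those runs to learn which direction to evolve in. Your enzyme releases an aldehyde, and making it faster than the next enzyme consumes it can harm cells and regenerate the acid. The hydroxyvalerate could therefore mean either too much activity or too little. A sluggish mutant that looks unremarkable in low-flux flasks might be your best fermenter strain.

First, retain every mutant that grows normally and roughly matches or beats wild-type titer, whatever its residual acid. Next, order them by v = kcat × S/(Km + S) over a realistic span of substrate concentrations, cross-checking with kcat/Km. Then ferment wild type, the highest flask producer, the slowest retained mutant, and one from the largest uncovered activity interval.

Track diol, acid and biomass over time. If growth and conversion improve as activity falls, suspect aldehyde overload and check by lowering expression of a faster enzyme. The evidence only justifies trying a slow candidate, so yours may well lose.

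Hold the primer order until your winner has repeated and been tested in fed-batch. Additional mutations may bring no gain.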